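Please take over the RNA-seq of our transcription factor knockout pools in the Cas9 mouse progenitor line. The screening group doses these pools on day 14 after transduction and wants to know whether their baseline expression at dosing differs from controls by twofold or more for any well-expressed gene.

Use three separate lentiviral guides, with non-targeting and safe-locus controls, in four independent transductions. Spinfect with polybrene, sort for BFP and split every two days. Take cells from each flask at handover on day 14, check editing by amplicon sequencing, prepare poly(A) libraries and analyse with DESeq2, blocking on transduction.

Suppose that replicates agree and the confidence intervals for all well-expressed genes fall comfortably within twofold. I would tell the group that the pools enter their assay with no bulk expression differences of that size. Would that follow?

The main thing to weigh is what these pools contain after two weeks. Knockout expression analysis is simplest in a uniform population of null cells, whereas yours will mix nulls, in-frame alleles and unedited cells. If losing the factor slows growth or triggers differentiation, repeated splitting could deplete the affected cells, and the survivors may compensate. A large change in a minority could also disappear into the average. All of that would undermine a claim that the factor regulates nothing. Your claim, however, concerns the pools being dosed, and you sample those same flasks at handover. Any depletion or compensation is part of what the screening group receives.

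Normalization is another possible concern, because DESeq2 assumes that genes do not all shift together. A uniform change in RNA per cell would be invisible. But baseline expression ordinarily means relative transcript abundance, and nothing here suggests a global amplifier or a need for absolute amounts, so I would not add spike-ins. Likewise, poly(A) selection poorly captures replication-dependent histone transcripts, but that is an understood boundary of mRNA profiling.

Polybrene, sorting and Cas9 cutting could each disturb expression. The controls share the handling, the safe-locus guide covers cutting, and acute responses should largely have faded by day 14. Finally, a lack of significant differences would not establish similarity, but you are relying on confidence intervals that sit comfortably inside the twofold bounds. That is the appropriate evidence for excluding effects of that size, and blocking on four independent transductions captures the relevant variation.

Yes, the conclusion would follow, and I would go ahead as planned. Given the results you describe, I am confident that there is little risk of a missed twofold bulk difference among the well-expressed genes measured. Your wording already confines the statement to the pools as they enter the assay, so you can give it to the group as it stands.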